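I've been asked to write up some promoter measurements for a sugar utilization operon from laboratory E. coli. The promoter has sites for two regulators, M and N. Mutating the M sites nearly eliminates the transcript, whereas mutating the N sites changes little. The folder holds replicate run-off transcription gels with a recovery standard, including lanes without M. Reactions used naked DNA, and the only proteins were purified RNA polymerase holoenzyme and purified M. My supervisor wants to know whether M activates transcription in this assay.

Is there any reason to distrust the straightforward reading? Losing a site can shut off transcription because the bound protein had been keeping a repressor from working. That repressor's own sites can look inert when mutated alone. If these were cells containing both M and N, I would want the double mutant before naming either role.

But these tubes contain only polymerase and M. There is no N to occupy its sites, and no extract or chromatin to supply another repressor. Mutating the M sites cannot release a protein that was never added. I can use the existing templates and do the usual analysis.

1. I'll quantify the correctly sized transcript in each lane, using unsaturated exposures and subtracting local background.

2. I'll divide each value by the lane's recovery standard and make comparisons within a gel, after confirming that template amounts and reaction times matched.

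3. For each template, I'll calculate fold stimulation as normalized transcript with M divided by normalized transcript without M. If the basal band is too faint to measure reliably, I'll report the difference instead.

4. I'll compare the templates in the lanes without M. Similar basal output would show that the substitutions haven't simply damaged the promoter's recognition by polymerase.

5. I'll plot the independent reactions and report the mean effect with its uncertainty.

If M stimulates the intact template, and mutating its sites removes that stimulation while sparing basal transcription, I'll write that M activates directly through those sites under these conditions. I'll describe the N-site changes as having little effect in this mixture, which says nothing about what N does in a living cell. No further cloning is needed to answer my supervisor's question.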